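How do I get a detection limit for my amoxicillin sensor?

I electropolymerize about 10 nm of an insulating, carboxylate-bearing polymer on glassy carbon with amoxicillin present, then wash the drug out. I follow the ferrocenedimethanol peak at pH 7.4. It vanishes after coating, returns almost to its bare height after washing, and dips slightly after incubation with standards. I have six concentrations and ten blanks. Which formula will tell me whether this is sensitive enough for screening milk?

Best answer: Change the probe before calculating a limit. That nearly complete recovery suggests the washed film barely hinders ferrocenedimethanol, so rebinding can hardly lower its current. Blocking before extraction doesn't predict sensitivity.

Try 10 mM ferricyanide on fresh films. An anionic film suppresses its peak, but the readout needs that hindrance. Check that the extracted peak, I₀, stays clearly below bare; otherwise, suspect film damage. Measure I after rebinding and compare (I₀ − I)/I₀ with films made without amoxicillin, since ferricyanide's advantage needs confirming for your polymer. Then repeat your blanks and standards.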